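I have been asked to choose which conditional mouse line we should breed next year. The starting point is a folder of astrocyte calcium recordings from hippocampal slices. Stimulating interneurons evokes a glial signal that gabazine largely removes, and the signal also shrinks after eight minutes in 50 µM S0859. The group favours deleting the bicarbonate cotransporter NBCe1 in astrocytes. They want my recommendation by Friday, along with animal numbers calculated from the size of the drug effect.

Both the choice of line and the numbers assume that the drug effect belongs to the transporter. But this signal needs GABA-A receptors, and 50 µM S0859 can wipe out their responses in a few minutes. If that happened here, I would be sizing a colony around the effect of a receptor antagonist. Normal glutamatergic transmission would not reassure me, because the block spares it. Nor would recovery on washout.

The evidence is slim and comes from culture, so I first need to know what happens in our slices at this age after eight minutes. I will patch neurons in tetrodotoxin and deliver 30 µM isoguvacine locally before, during and after the drug. Counting spontaneous currents would not do, since they also dwindle when a slice goes quiet.

I also have to tell a blocked receptor from a changed gradient. With known chloride and heavy pH buffering in the whole-cell pipette, I can step through several voltages and fit I = g(V − E_GABA). A gradient change mostly shifts the reversal potential, while a block flattens the slope. The number I want is 1 − g_drug/g_baseline, set beside the same number for vehicle.

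If the slope falls, I will find a gabazine dose that lowers it equally and repeat the imaging. A matching loss of glial signal would mean the folder cannot tell us how much NBCe1 contributes, though it might still contribute something.

Either way, I want a pilot viral knockdown in astrocytes, with pH recovery to confirm reduced transport. I will measure resting pH too, since it need not change. The deciding result is whether the signal shrinks while GABA-A conductance survives. Later, any drug effect remaining in knockout slices would not require astrocytic NBCe1, although other cotransporters could be involved.

On Friday I will say that S0859 reduces the signal, that its two possible actions remain unseparated, and that the line and animal numbers should follow from the pilot.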